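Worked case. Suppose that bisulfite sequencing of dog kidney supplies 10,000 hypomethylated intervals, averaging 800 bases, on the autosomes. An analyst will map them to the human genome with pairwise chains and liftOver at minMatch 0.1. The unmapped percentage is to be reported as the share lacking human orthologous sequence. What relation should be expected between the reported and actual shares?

The calculation equates "not found by this method" with "not there". When a detector misses some true cases, its negatives are a mixture of real absences and its own oversights. The oversights depend on its design, so a detector built differently can expose some of them.

The detector here is the pipeline that produced the chains, and its oversights would be booked as evolutionary differences between dog and human. The reported share is therefore likely to be too high. The effect is established for human and mouse binding sites, but its size for these intervals has to be measured.

Because permissive settings cannot recover what the chains omit, an interval should be classed as non-alignable only when a separately constructed multispecies alignment also misses it. Proceed by putting all intervals on the assemblies used by Ensembl's mammalian EPO alignment and accepting each one that has at least one base aligned to a human base. Then calculate 1 − (A + B − C)/N, where A and B are the two sources' successes, C is their shared successes and N is 10,000.

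Finding A close to B settles nothing, since the sources may have placed different intervals. The informative quantity is B − C, the number placed by EPO alone. Inspect flanking gene order for a sample of these, and report the fraction that neither source aligns.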